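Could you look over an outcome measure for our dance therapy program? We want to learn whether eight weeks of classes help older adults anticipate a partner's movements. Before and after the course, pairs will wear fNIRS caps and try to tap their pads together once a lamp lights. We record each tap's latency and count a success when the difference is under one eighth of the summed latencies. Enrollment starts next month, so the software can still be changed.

Closely matched taps can come from anticipating a partner, or from two people independently reacting to the lamp as quickly as they can. Your rule rewards both, so an apparent benefit of dancing could just be steadier reactions.

Make the margin shrink smoothly for quick taps. With each latency RT in seconds, calculate A = (exp(RT) − 1)/2.5 below 1.6 s, and use A = RT otherwise. Count a success when |RT1 − RT2| < (A1 + A2)/8. Leave the difference untransformed, or you will undo the penalty.

Ask the dancers to tap together and consider their pace beforehand, and explain that fast responses make success harder. Do not disclose the equation or its breakpoint. Give them 5 s to plan and 6 s to respond, and penalize premature or missed taps.

Other groups have had mixed results, so this may not suit your population. Pilot it with some pairs racing and others coordinating, and tighten the fast margins smoothly if racers do equally well. Examine raw gaps as well, and remember that practice alone can raise scores.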